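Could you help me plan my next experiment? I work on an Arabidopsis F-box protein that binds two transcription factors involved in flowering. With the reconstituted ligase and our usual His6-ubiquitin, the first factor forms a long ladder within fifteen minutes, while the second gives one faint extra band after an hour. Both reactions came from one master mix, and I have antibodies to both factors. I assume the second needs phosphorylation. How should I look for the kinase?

A ladder forms when ubiquitin, together with any tag it carries, is repeatedly transferred onto a particular protein. A His6 tag can hinder that process badly for one substrate and leave another untouched. Your first factor therefore shows that the mix is active, but cannot show that it suits the second.

Before hunting for a kinase, set up four reactions, pairing each factor with His6-ubiquitin and with an equal concentration of untagged ubiquitin. Hold the E2 and everything else constant, and add controls without ligase. Sample at 0, 2, 5, 15, 45 and 90 minutes. Using your antibodies and unsaturated exposures, divide each unmodified band by its starting intensity and subtract from one to get conversion.

If only the second factor speeds up, the tag was holding it back, and you should compare initial rates using untagged ubiquitin. If both gain similarly, suspect the stock or a general tag defect. If neither does, pursue phosphorylation alongside folding and E2 choice.

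Support for this effect is limited to one ligase, so let these reactions decide whether it applies to yours.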